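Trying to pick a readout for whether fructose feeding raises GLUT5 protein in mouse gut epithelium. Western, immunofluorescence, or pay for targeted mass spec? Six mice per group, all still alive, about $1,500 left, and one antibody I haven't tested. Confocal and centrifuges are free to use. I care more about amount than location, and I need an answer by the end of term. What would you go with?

I'd go with a Western on jejunal membranes. Fructose induction of GLUT5 is usually large enough to see with six mice per group, and you can afford a second antibody if yours fails.

Test the antibody before killing the study animals. Use spare jejunum, ideally including some from a fructose-fed mouse, and knockout tissue if you can borrow it. Otherwise, compare cells transfected with mouse GLUT5 against untransfected cells. Look for a band, often broad, around 45 to 55 kDa that is absent from the negative control. Allow two weeks, and reserve about $500 for another antibody and $400 for consumables.

Collect both groups at the same time of day, because GLUT5 expression has a daily rhythm. Flush the same 10 cm of proximal jejunum with cold PBS, scrape the mucosa and snap-freeze it in aliquots. Homogenise in detergent-free sucrose buffer with protease inhibitors, clear at 1,000 g for ten minutes, then pellet at 100,000 g for an hour. Total membranes suit your question because they include both surface and intracellular GLUT5.

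Use this preparation in your antibody test too, since some transporters degrade in scrapings, though GLUT5 may not. If you see a weak band or smaller fragments, try isolating intact villi: rotate fresh, well-washed pieces for 30 minutes in cold PBS with 2 mM EDTA and inhibitors, shake the villi into fresh PBS and pellet them before homogenising.

Warm samples at 37°C for 20 minutes, since boiling can aggregate the protein. Run all twelve on one gel at about 20 µg, having checked linearity with a dilution series, and normalise to a total protein stain.

Targeted mass spec is the better choice if the antibodies fail and a core already has a mouse GLUT5 assay. Get a quote now, as developing one could exhaust both your budget and the term. Immunofluorescence is better for location, but is harder to quantify and still depends on the antibody.

Save an aliquot for qPCR and fix an adjacent piece anyway, so you can support the result without more mice.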